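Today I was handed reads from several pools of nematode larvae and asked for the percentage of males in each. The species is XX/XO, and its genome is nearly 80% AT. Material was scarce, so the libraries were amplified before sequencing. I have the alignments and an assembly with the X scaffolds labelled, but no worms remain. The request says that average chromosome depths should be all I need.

Before converting depths, I need to know what females would give. If the X is even two points lower in GC, PCR might pull their ratio down to around 0.7, which 2(1 − R) would misread as 60% males. I will compare chromosome composition first.

Identically prepared female libraries would be best, but without worms I must model the baseline within each pool. I will cut uniquely mappable sequence into fragment-sized windows and average autosomal depth in narrow GC bins. Each X window gets its bin's mean as a predicted depth, and I will drop windows whose bins have little autosomal data. Mean predicted X depth divided by mean autosomal depth is b. The observed ratio from the same windows is R. Assuming equal DNA per larva, the male fraction is 2(1 − R/b).

This bias does not appear in every laboratory, and modelling is not proven to remove it fully. I will check that R/b agrees across bins and scaffolds, distrust answers well outside 0–100%, and request female controls next time.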